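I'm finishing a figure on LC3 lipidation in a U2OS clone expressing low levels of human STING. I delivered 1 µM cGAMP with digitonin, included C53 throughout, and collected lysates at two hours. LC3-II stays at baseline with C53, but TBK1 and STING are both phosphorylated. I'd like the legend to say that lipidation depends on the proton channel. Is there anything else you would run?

Yes, because so far you have only separated lipidation from TBK1 signaling. With C53 present throughout, STING can signal from pre-Golgi puncta without reaching the vesicles where most lipidation occurs. Experience differs among labs, so look for this in your clone.

Deliver cGAMP alone for 5–10 minutes and replace with C53-free medium. Add C53 at maximal STING–GM130 overlap, probably around 30 minutes, before LC3 puncta emerge. Harvest at two hours alongside agonist-only, C53-only and simultaneous controls. If lipidation disappears while confocal imaging shows Golgi transit, write that your data support channel dependence.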